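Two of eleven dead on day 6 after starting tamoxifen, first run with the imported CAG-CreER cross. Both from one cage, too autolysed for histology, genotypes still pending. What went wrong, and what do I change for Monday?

My best bet is toxicity from Cre activation or the deletion, since CAG-CreER acts throughout the body, but two deaths without genotypes can't settle it. Rush those, using the original ear clips for the dead mice.

- If both were Cre-positive and surviving carriers are losing more weight, suspect Cre or the deletion. Treated Cre-only controls separate the two, and fewer, lower doses may help.
- If either was Cre-negative, suspect tamoxifen toxicity or dosing injury. Recheck the stock and actual mg/kg, make it up in fresh sterile oil, and have someone watch your technique.
- Because they shared a cage, check today for failed water, flooding or fighting, particularly if cagemates look poor regardless of genotype.

Weigh and examine the nine survivors daily, give mash and gel, and tell the vet. Any that reach an endpoint should be necropsied immediately, looking for peritonitis and fixing gut, liver, heart and marrow.

I'd hold Monday's full cohort unless you find a clear cage fault. If genotypes are back and the survivors are well, pilot about three per genotype at 40 to 50 mg/kg on alternate days for three doses, mixing genotypes within cages. Watch them for two weeks and check recombination before scaling up. If only the floxed carriers still sicken, you may need a tissue-specific driver. Before switching, if you dose IP and the allele leaves p53 easily triggered, try the same doses subcutaneously and recheck recombination, since tamoxifen in oil in the abdomen may injure a sensitised gut.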